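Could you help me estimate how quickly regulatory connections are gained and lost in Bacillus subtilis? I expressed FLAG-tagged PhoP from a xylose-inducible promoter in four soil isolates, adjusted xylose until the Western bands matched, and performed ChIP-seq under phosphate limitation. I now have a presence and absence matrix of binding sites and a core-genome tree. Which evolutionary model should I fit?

Rebuild the matrix first. Despite matched abundance, phosphorylated fractions can differ about fivefold, hiding sites in more or less phosphorylated isolates and mimicking evolutionary losses. Repeat ChIP-seq on every isolate at low and fourfold higher xylose, measuring phosphorylation on Phos-tag gels. Score sites present if they pass identical thresholds at either dose. Compare enrichment site by site alongside phosphorylation, separating promoters from other regions, because peak counts do not measure activity. Code doubtful absences as unknown. Evidence across laboratories is mixed, so check whether your estimated rates change with dose.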